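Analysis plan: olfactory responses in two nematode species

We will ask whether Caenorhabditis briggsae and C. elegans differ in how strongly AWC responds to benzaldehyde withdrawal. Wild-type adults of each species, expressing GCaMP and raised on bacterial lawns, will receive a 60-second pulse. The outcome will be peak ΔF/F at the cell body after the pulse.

Feeding could masquerade as a species difference. C. elegans adults fresh from food show no evident withdrawal peak, possibly because nutritional state tunes AWC, while food-deprived adults respond. Findings vary among laboratories, and C. briggsae need not behave alike, so a pilot will compare about ten fed adults per species with ten at each of several food-free intervals. We will log each animal's time off food, including time in the device. The main analysis will compare species at one shared interval, chosen from the pilot for reliable responses.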